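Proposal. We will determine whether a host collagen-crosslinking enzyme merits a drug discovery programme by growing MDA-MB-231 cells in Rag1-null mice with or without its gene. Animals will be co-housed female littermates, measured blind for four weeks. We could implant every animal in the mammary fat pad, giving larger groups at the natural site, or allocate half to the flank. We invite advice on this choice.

Review. Mismatched genetic background is the standard objection to knockout comparisons, and your littermates answer it.

My reservation is that the first design lets one anatomical context decide the fate of a general target. A host contribution can be limiting in one tissue and redundant in another, and extra replicates cannot recover an effect where it isn't expressed. Should the fat pad compensate for the missing enzyme, your larger groups would simply make you more confident in abandoning it.

Whether this enzyme behaves so is unknown. The effect of another stromal gene, integrin α11, can be visible in the fat pad and undetected subcutaneously, which might seem to favour your first design. But with the same cells, differences among Rag1-null strains can appear only subcutaneously. Each site can miss something.

I support the second design. Randomize to site within genotype, give all animals 2.5 million cells in 100 µL PBS, and avoid Matrigel unless it is needed for engraftment. Size the four groups from a pilot, compare near day 21, and make the genotype-by-site interaction a planned test. State in the proposal that a negative result at either site excludes an effect only there, and only within its confidence interval.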